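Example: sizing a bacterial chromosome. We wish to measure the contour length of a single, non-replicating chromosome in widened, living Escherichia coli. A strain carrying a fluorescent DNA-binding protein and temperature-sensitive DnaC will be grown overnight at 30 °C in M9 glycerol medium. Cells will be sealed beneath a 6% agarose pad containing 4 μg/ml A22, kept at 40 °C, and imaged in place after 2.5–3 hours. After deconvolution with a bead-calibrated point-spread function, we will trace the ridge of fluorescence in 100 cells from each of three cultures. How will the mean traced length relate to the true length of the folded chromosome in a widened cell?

The camera records the distribution of labelled protein, blurred by the optics. With a general DNA-binding label, the ridge follows the centreline of the folded DNA bundle. Unbound protein adds a diffuse glow but would not itself produce a ring. If the chromosome had no extended contour, the image would show a blob or filled patch, and properly calibrated deconvolution would be unlikely to carve a large hole in it. A real ring of roughly 1.5 μm diameter should be recognisable even in the raw images.

Blur can nevertheless hide bends smaller than roughly 200 to 300 nm, shortening the trace, while noise can add small detours. The bundle is itself a few hundred nanometres thick, so most of the hidden structure is internal looping, which is not part of its centreline length. A large error would require the whole bundle to double back on a scale comparable to its own thickness. Modest rounding of corners is more likely.

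Hours at 40 °C could also alter folding through changes in supercoiling or protein binding. However, this temperature is within the growth range of E. coli, and the response to the shift is largely transient. Heat would have to reorganise the entire nucleoid persistently to account for its shape, whereas a circular chromosome opening out in a wider cell is a much simpler explanation. The cells are also imaged alive and in place, so any small thermal effect belongs to the real length being measured.

The mean trace should therefore be a reasonable estimate of the folded chromosome's centreline length in these widened cells, probably slightly short where tight bends are smoothed. A rough expectation is 4 to 5 μm, several hundred times shorter than the 1.6 mm of DNA packed within it.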